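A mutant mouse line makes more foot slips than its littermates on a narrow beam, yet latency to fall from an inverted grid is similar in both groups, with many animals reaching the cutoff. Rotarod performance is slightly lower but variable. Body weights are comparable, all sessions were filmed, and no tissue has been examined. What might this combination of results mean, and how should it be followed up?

This pattern best fits a mild deficit in coordination or foot placement, which beams often detect before the rotarod does. Cerebellar dysfunction is plausible, but impaired proprioception can look the same. Gross weakness is unlikely, although with so many animals reaching the cutoff, the grid cannot exclude mild weakness.

I would follow up in this order.

1. Rescore the videos blind, counting slips per step, crossing time and pauses. Slips during steady walking support a motor deficit, whereas freezing or rushing suggests anxiety or hyperactivity. Check the rotarod footage for passive rotations. On the grid, separately score missed grasps, pauses of about a second or more, and hindlimb releases with the forepaws holding. Healthy mice sometimes hang by their forelimbs as they climb, while ataxic mice may cling and pause, so more releases can mean better function. Fatigue or reduced exploration can look similar, so check these scores against beam slips within each genotype.
2. Measure grip strength with a meter, or extend the hang to several minutes. Analyse capped latencies as censored data.
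3. Add footprints and a horizontal ladder. A wide, irregular gait supports ataxia, while marked worsening in dim light suggests sensory loss. Head tilt or circling points to the vestibular system.
4. Repeat testing in six to eight weeks to look for progression, with three days of rotarod trials to separate learning from performance.
5. Then collect cerebellum for calbindin staining, Purkinje cell counts and molecular layer thickness, saving spinal cord, dorsal root ganglia, nerve and muscle too.

Normal histology would not exclude altered neuronal function, so electrophysiology would be the next step if the deficit persists.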